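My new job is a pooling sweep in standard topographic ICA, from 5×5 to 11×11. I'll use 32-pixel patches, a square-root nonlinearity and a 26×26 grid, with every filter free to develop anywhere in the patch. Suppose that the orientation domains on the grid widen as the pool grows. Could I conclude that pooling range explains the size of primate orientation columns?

I would be changing a sorting rule and then measuring the arrangement that it sorts. Asking for similarity over a wider neighborhood can make bigger groups on the display, whether or not anything gathers in the space that the display supposedly represents.

My display is the grid, and the represented space is the image. The two correspond only locally, since energy correlations decide the ordering. A broad vertical domain and a distant horizontal one may share the same pixels. Scrambling in visual space is known across this pooling range, although the evidence rests on one image database. I could end up explaining column size with a model that has no primate-like columns.

So at every pool size I'll remake the map with units at their fitted Gabor centers, and base the conclusion on that. After removing poor fits, I'll divide orientations into four, five and six classes. Each class of M centers goes into B equal bins, with B about M, giving D = Σ p log(pB) from the bin fractions p. Against 10,000 random sets of M points, an ordinary D means no detectable domains, and the bottom 5% means a spread more even than chance. I'll discuss column size only where D is high and also exceeds what shuffling orientations among centers produces.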